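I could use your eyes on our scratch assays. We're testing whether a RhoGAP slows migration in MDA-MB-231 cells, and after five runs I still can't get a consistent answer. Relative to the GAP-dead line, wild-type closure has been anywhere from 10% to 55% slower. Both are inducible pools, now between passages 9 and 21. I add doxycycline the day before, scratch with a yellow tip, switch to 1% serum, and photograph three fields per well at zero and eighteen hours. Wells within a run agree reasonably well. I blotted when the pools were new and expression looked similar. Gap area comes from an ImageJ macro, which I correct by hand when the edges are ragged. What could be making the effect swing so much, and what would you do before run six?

My best bet is that your pools are drifting. Inducible pools often lose expression with passage, and leaky RhoGAP expression could select against wild-type expressers. Plot effect size against passage first, since a shrinking effect would support this.

Before run six, I'd check these in order:

1. Compare induction in early and late pools by blot, plus staining or flow for the percentage positive. If it has fallen, thaw early vials and stay within about five passages. Use fresh doxycycline, including in the 1% serum medium.
2. Look for differences in starting confluence in your time-zero images, since these can shift a whole run. Seed counted cells on a fixed schedule and keep one serum lot.
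3. Reanalyse your two most extreme runs blind, because hand correction can introduce bias. Report area closed per unit wound length, as percentage closure depends on scratch width.
4. Plot each line's closure separately to see which one swings. A GAP-dead protein can still bind partners and might compete with the endogenous GAP. If that speeds closure, it would exaggerate the wild-type effect.

Then run early-passage pools with and without doxycycline, normalise each to its uninduced control, and lyse a sister well for a blot. When you can, add inducible GFP in the same vector and compare each construct with that. Mark the plate so you photograph identical fields, and add an eight-hour image in case controls are nearly closed by eighteen.

If it still swings with steady expression, try culture inserts for uniform gaps, or track single cells. Wild-type was slower in all five runs, which is encouraging if it holds against those controls.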